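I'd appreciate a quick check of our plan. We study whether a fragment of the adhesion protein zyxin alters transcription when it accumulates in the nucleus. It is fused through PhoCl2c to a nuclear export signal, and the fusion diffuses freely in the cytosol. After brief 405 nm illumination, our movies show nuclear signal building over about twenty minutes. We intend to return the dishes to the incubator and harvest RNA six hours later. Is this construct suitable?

Photocleavage is the usual choice, and its weakness is that release may be too slow for breaking a force-bearing link within seconds, even under tension. That calls for AsLOV2(V416L)-Zdk2 and gentle 458 nm pulses. Your fusion floats freely, however, and already releases well ahead of your harvest. An irreversible cut also suits six hours in a dark incubator.

Keep PhoCl2c and your present exposure. Include unlit dishes and an illuminated noncleavable control to account for effects of violet light, confirm nuclear accumulation, and collect the RNA on schedule.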